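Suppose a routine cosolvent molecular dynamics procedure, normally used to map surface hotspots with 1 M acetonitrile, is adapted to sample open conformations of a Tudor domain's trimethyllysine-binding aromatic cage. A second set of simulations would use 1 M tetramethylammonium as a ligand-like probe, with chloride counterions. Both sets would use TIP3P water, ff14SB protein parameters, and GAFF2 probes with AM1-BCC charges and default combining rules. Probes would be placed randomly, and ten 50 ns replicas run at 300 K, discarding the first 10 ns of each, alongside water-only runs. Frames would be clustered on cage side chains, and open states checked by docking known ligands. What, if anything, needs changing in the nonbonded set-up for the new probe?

I am replacing a neutral probe with a molar salt, so I first need to know whether it will stay dispersed. Hydrophobic probes sometimes need added repulsion to prevent clustering, but tetramethylammonium ions already repel each other, and the chloride is soluble well beyond 1 M. I expect transient ion pairs, with no reason for an artificial repulsive term.

Next I consider the cage. Fixed charges omit polarisation, so cation–π binding may be too weak. However, the ring charges in ff14SB supply electrostatic attraction, and the Lennard-Jones terms supply dispersion with the methyl groups. The remaining error would matter for affinities, but I only need visits that hold the cage open. Strengthening those pairs could trap the probe and narrow the ensemble. The probe's symmetry and fixed total charge also leave AM1-BCC little room to distort it.

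Chloride does more than balance charge, since it contributes to an ionic strength that cuts the nominal screening length to about 3 Å. That could weaken attraction to nearby acidic residues and loosen surface salt bridges. Contact with the aromatic rings is short-ranged, though, and should persist. Populations may shift, but I am collecting conformations, and the water-only runs and docking will help expose distorted ones.

Could the probe arrive too slowly, or plug the site? At 1 M there is one probe per 1.7 cubic nanometres, so encounters should begin well within the discarded 10 ns, leaving 400 ns per set for analysis. A probe that stays is almost the same shape as the trimethyllysine head group, so it should support the very geometry I want. Clustering on side chains will capture that state whether or not it is occupied.

None of this calls for a nonbonded change. I will run tetramethylammonium chloride with the stated parameters and default combining rules.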